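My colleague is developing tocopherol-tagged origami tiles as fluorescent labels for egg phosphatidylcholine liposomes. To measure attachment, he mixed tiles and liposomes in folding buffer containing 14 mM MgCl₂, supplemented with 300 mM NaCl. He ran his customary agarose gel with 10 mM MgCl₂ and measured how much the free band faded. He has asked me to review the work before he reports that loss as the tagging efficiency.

His figure may be inflated, because magnesium can stick untagged DNA to these lipids. The extra salt is no safeguard, since it dissipates in the wells as magnesium arrives from the tank.

He should wash the tiles into 50 mM HEPES, 500 mM NaCl, pH 7.6, make matching liposomes, and rerun on ice with magnesium omitted from both gel and tank. Sodium can preserve folding, which microscopy should confirm. Reports are mixed and his lipids may behave differently, so untagged tiles must stay unshifted at the highest liposome dose.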